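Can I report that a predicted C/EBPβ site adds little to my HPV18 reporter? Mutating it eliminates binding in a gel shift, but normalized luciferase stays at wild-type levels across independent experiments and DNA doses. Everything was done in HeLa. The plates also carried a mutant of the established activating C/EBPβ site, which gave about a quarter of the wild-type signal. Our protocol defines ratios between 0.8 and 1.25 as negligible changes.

Calculate the 90% confidence interval for the mean log2(mutant/wild type) and convert it back to ratios. If it lies within 0.8 to 1.25, report a negligible contribution under these conditions.

A flat result can mislead when the host cannot activate through C/EBPβ sites, as seems to happen in C33A, perhaps through BRM/BRG1 deficiency. Results on that vary among labs, so check the control in each run. Your established-site mutant already loses activity on the same HeLa plates, which shows that these cells support such activation. The ordinary interpretation stands, without changing lines.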